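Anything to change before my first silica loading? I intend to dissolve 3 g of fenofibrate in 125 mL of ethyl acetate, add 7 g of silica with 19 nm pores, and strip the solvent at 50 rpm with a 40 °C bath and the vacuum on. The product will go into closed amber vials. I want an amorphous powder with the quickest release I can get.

Best answer: You are treating solvent removal as cleanup, but it is also the stage at which the product takes its solid form. As any such mixture shrinks, dissolved material can either settle on the carrier or crystallize. Low temperature probably favours the crystals, because the solution runs out of dissolving capacity earlier.

In your flask, the pump and the mild bath will keep the ethyl acetate cool. You can expect a respectable-looking powder that contains some crystalline fenofibrate and releases well below its potential, and you might take that for the limit of your silica.

Your quantities are fine, but leave the pump off at first. Vent the evaporator and heat enough to boil the solvent at its normal 77 °C. When you can see no more liquid, pull below 10 mbar for half an hour, then test for leftover solvent. Look for crystals by both X-ray diffraction and calorimetry. Also follow dissolution for two hours under non-sink conditions, where the medium cannot hold the whole dose at equilibrium, since powders that look almost equally amorphous can release very differently.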